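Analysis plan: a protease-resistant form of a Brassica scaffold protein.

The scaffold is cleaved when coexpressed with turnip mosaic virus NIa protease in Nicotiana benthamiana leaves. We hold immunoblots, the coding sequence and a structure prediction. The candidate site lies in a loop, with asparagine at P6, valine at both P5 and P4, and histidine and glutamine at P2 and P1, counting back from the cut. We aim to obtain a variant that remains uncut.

Design. Before cloning, we will write out each mutant from P8 to P3′ and move the cut one or two residues each way. Any register with valine at P4 and alanine, serine, glycine or threonine at P1′ will be flagged, whether or not P1 is glutamine.

The conventional P1 alanine mutant fails this check. One residue upstream, the old P5 valine occupies P4 and the introduced alanine supplies P1′, which could permit cleavage after histidine. Our primary candidate will therefore carry alanine at both P2 and P1, and will be rescanned for newly created sites.

Readout. Wild-type, single and double mutants, tagged at both ends, will be tested together against active and inactive protease. Resistance will mean that neither tag reveals protease-dependent fragments. Surviving full-length protein will not suffice, because cleavage may be partial.

Interpretation. Normal-sized fragments from the single mutant would be compatible with a shifted cut, but locating it would require terminal sequencing or mass spectrometry. The design rests on one protein whose shifted cut was never mapped, so protection must be demonstrated here.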